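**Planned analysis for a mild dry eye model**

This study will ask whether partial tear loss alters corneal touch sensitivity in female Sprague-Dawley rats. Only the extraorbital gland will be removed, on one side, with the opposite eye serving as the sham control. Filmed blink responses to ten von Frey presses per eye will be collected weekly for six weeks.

Each week, using fixed windows, we will calculate the percentages of presses with blinks during pressure, just after release, and at either time. In male Wistar rats a week after losing both glands, pressure blinks fall while release blinks are common, so an overall count disguises the fall as hypersensitivity. Whether milder dryness does this is unknown, so we will compare eyes with and without release blinks. Given agreement, we will state our rule and proceed. Given disagreement, we will report both, and the overall count alone will not establish hypersensitivity.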